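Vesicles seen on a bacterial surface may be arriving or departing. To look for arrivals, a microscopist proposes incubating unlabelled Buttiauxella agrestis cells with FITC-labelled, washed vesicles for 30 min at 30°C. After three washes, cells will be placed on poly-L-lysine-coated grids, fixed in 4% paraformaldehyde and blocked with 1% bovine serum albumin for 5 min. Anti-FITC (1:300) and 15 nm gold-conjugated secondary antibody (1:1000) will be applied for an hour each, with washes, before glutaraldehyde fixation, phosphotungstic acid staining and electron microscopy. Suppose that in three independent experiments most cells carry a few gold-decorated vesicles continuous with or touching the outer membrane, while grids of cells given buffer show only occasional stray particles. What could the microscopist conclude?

I first wonder whether a departing vesicle could acquire gold. The cells start unlabelled, and FITC is covalently attached to the washed vesicles, so it should not readily hop between membranes. Labelled material might enter the outer membrane and bud out again, but that requires an arrival first, and would dilute the label. Concentrated gold on discrete vesicles is much more simply explained by their being the added ones.

Could the short block allow antibodies to stick to native buds? The buffer-treated cells have the same surface and receive the same antibodies, yet show only stray particles, so that background is too small.

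I also consider whether loose vesicles could settle beside cells on the polylysine. Three washes precede mounting, so chance contacts on most cells would require heavy carryover, which would be obvious as labelled vesicles across the bare film.

I think the microscopist can conclude that externally supplied vesicles reach these cells and attach firmly enough to survive washing, so the gold-decorated ones are arrivals. Apparent continuity with the outer membrane is compatible with fusion, but does not prove it, since drying and projection in a stained whole mount can merge touching outlines. Establishing fusion or cargo delivery would take tomography or a content-transfer assay.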